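To count tumor cells in blood, people first discard everything bearing the white-cell protein CD45. But some tumor cells carry it too, probably picked up from white-cell vesicles, and the count suffers most in advanced disease. My takeaway is that a label's exclusivity can lapse when conditions change.

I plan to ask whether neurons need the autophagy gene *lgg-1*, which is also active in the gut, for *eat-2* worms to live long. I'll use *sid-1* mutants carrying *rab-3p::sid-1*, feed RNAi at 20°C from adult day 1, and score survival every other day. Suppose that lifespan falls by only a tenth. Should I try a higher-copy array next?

I too am letting one label define a cell type, and over a whole lifetime. A label trusted in one state can take in other cells in another. My CD45 is the promoter, though mine selects where that one excludes, so I would give neurons too much credit. More copies could just strengthen silencing in the wrong place.

Here, *rab-3* transgenes can turn on in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. Gut knockdown of autophagy could plausibly supply my whole tenth. So I'll first measure silencing of a fluorescent reporter in neurons and gut on days 1, 5 and 10. I'll also knock down *lgg-1* in the intestine alone, using *nhx-2p::rde-1* rescue. Until those results exclude the gut, I'll write "neurons, intestine or both".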